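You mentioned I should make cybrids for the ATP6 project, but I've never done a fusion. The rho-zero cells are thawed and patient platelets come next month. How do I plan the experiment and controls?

Use PEG fusion, and practise now with healthy donor platelets. Assuming 143B rho-zero cells:

1. Grow them in high-glucose DMEM with 10% serum, 1 mM pyruvate and 50 µg/ml uridine. Confirm they lack mtDNA and mycoplasma.
2. Keep fresh platelets at room temperature. From whole blood, spin 10 ml (citrated) at 200 g for 15 minutes, then pellet the platelets from the plasma at 1,500 g.
3. Wash in calcium-free medium and spin a million rho-zero cells onto roughly 20 million platelets.
4. Resuspend in 0.1 ml of 45% PEG 1500 for exactly one minute, gently dilute with 10 ml of growth medium, and plate at several densities.
5. After three days, select without uridine or pyruvate, using dialysed serum. Keep the glucose, because galactose selects against ATP6 mutants.
6. Pick 20 or so colonies at two to four weeks, then check heteroplasmy, mtDNA copy number and nuclear STR profile.

Include mock-fused rho-zero cells and platelets alone, neither of which should give colonies. Your best controls are mutation-free clones from the same patient, or haplogroup-matched donor cybrids if the patient is homoplasmic. Compare at least three clones per genotype once copy number stabilises, rechecking heteroplasmy at each assay.

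Freeze spare platelets in DMSO on arrival so that a failed fusion doesn't mean another blood draw.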